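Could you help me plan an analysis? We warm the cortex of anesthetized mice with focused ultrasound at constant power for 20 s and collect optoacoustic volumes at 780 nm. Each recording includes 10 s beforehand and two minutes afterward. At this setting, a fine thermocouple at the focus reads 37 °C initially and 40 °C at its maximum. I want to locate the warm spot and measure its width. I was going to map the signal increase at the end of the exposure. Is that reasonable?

Yes, use the map of signal increase. Such maps can mislead when brain coagulates, because scattering increases and the focal signal can fall while heating continues. Your focus reaches only 40 °C for a few seconds, which will not coagulate it. The optical properties should stay nearly constant, so the signal will follow the Grüneisen parameter, which rises with temperature. The largest fractional gain should therefore mark the warmest tissue.

1. Align the volumes to remove breathing displacement, and mark the frames at which the ultrasound starts and stops.
2. Take each voxel's median over the first 10 s as its baseline B. Mask voxels whose baseline is close to the noise, since dividing by them gives unstable values.
3. Calculate (S − B)/B from the signal S in every frame. This largely cancels fixed differences in absorption and illumination. Leave out voxels that decline as soon as warming begins, as these are probably limited-view artifacts.
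4. Average the last second or two before switch-off. Smooth lightly, and average repeated exposures if necessary, allowing complete cooling between them.
5. Report the center of the region of greatest gain as the warm spot. Draw profiles through it along and across the beam, and give the full width at half maximum of each. These widths include the blur from imaging and smoothing.
6. Verify that a distant, unheated region stays level and that the focal signal returns toward baseline afterward.

Experience with optoacoustic monitoring of heating is mixed across labs, and changes in blood volume or oxygenation can contribute in a living animal. Check your focal trace against the thermocouple's time course, and be cautious about a maximum that sits on a large vessel. You should see a smooth rise, possibly leveling off, followed by a decline once the power stops.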